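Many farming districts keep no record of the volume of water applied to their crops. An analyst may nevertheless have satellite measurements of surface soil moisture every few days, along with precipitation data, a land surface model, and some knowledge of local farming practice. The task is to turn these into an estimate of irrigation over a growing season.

Most people first spread each candidate amount evenly through time and see which fits best. Where farmers water in pulses, this can exaggerate the total. Modeled soil can stay drier under continuous light application, probably through greater evaporation, so the fit demands additional water. A gap of 0.01 cm³/cm³ can alter the estimate by a fifth or more, and morning irrigation may be overstated by about half despite excellent weekly correlation.

Instead, give the simulations the farmers' real hours and days. For each window of 16–24 days, draw about 100 amounts and weight each run by exp(−Σ(observed − simulated)²/(2σ²)), where σ is the observation error standard deviation. Normalize, subtract precipitation from the weighted mean water input, and resample states before continuing. When the schedule is unknown, report the spread across plausible ones.

The effect has not appeared consistently across laboratories and may depend on model, soil, climate, and equipment. Check it by retrieving a known synthetic total under matched and mismatched schedules and comparing the seasonal bias.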